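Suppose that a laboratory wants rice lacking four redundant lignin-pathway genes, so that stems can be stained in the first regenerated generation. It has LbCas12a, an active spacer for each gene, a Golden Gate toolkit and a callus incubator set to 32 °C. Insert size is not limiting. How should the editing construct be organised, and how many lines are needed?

The designer faces two components with apparently overlapping functions, and must decide whether to keep both. Overlap on paper is weak evidence of redundancy. A part may contribute in ways that the diagram omits, so the cost of removing it emerges only when complete systems are tested.

In this case, both Cas12a and added ribozymes can release guides from a transcript. Dropping the internal ribozymes simplifies cloning, but in rice it can sharply reduce the yield of complete knockouts. Most stems would then retain some of the activity under study.

The useful rule is empirical, and its mechanism is unknown. An array with only terminal ribozymes can perform badly despite its own strong promoter. Guides sharing the nuclease's transcript can also leave many lines incompletely edited, with or without individual ribozymes. Near-complete biallelic editing comes from combining separate expression with individual flanking.

The laboratory should therefore join four hammerhead-crRNA-HDV units behind a maize ubiquitin promoter, and give the nuclease another strong Pol II promoter. Because findings differ between laboratories, it should check at least 30 independent lines by amplicon sequencing and record the fraction f biallelic at every site. Subsequent transformations need at least ln(0.05)/ln(1-f) lines for a 95% chance of one complete knockout.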